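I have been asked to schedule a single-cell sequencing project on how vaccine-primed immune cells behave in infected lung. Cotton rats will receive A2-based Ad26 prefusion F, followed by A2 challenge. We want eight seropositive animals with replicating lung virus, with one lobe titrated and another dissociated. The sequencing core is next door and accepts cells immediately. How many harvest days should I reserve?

Cell death in transit would normally be my first worry, but the core's location takes care of it.

What governs the calendar is that I need a defence and the thing it removes in the same specimen. If the defence nearly always wins once it appears, such specimens are accidents, and repeating the procedure mostly repeats their absence. Here seroconversion all but guarantees a lung without culturable A2. At roughly one usable rat per hundred, I could reserve weeks and sequence little besides protected tissue.

I shouldn't count on tenfold more A2, either. It produces almost no breakthrough and tends to add alveolitis, which would muddy an immune-cell profile. I'll propose 10⁵ pfu of RSV B Wash 18537, combined with vaccination at 2×10⁵ to 6×10⁵ viral particles, mostly near the bottom. The project will then describe heterologous infection after weak priming.

First I'll pilot our lot, aiming for three quarters seroconversion. If 40% prove both seropositive and infected, eight will take twenty rats plus spares. At six rats a day, I would reserve four harvest days, staggering challenges so that each falls five days before collection.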